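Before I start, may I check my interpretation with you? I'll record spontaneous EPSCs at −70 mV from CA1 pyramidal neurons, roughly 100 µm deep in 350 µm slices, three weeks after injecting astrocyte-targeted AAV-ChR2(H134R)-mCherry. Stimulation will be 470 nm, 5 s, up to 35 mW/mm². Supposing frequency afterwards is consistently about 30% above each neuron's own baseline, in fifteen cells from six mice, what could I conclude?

Comparing each neuron with its own baseline captures everything the light does, so heating deserves a quick calculation. If event frequency doubles or triples per 10 °C, a 30% rise needs roughly 2 to 4 °C. For one five-second exposure in a perfused, largely blood-free slice, my rough estimate is a degree or less, depending on spot size, fading within seconds. That is a poor explanation for an increase measured afterwards. Photodamage is also unlikely from such a brief exposure, particularly if holding current and input resistance remain stable. The same illumination in mCherry-only slices would confirm this.

Expression in neurons could matter, because a few excitable cells can supply many synaptic events. With good astrocyte targeting it should be limited, and you can check for it through histology, immediate photocurrents and short-latency EPSCs at light onset.

The mechanism needs more care. ChR2 passes cations and protons, and stimulating it in astrocytes can raise extracellular potassium enough to excite nearby neurons. That would still be an astrocyte-driven effect, but it need not involve calcium-dependent transmitter release.

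With stable baselines and targeting confirmed, you could reasonably conclude that stimulating ChR2-expressing astrocytes increases spontaneous excitatory input to CA1 pyramidal neurons by about 30%, with a light artefact being unlikely. You could not yet claim gliotransmission or increased release probability, since spontaneous EPSCs include events driven by action potentials. Repeating the recording in tetrodotoxin would show whether the increase requires neuronal firing.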